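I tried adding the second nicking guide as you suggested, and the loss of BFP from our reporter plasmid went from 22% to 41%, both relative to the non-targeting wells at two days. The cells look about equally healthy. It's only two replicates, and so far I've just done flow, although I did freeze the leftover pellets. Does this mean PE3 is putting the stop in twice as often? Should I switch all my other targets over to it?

Not necessarily, so I wouldn't switch everything yet. PE3 often gives a gain that size, but the second nick can also cause indels or plasmid loss, which remove BFP without making cells look sick. Nicking alone can also lower reporter protein without any edit, which non-targeting wells miss, so both numbers may overstate editing.

1. Amplicon sequence your frozen PE2, PE3 and non-targeting pellets, with primers outside both nicks, and compare precise stops with indels. Sanger gives a rough first look, but neither method sees destroyed plasmid.
2. Run a third replicate, adding Cas9 H840A nickase (no reverse transcriptase) plus your pegRNA, with and without the nicking guide. BFP loss there estimates each setup's background. A pegRNA that encodes a silent edit also reveals the effect of nicking without a stop.

If precise stops rise with acceptable indels, try PE3 on each target, since the benefit varies by site. If indels dominate, keep PE2 or try PE3b, where the second guide recognizes only the edited sequence.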